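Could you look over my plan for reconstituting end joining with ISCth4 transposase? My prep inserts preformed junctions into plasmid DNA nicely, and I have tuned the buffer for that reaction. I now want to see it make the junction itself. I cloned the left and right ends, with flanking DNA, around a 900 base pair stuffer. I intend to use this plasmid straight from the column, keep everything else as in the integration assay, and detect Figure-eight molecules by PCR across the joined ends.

The usual approach is to carry over what worked for integration, including supercoiled plasmid, and its flaw is that ISCth4 prefers opposite topologies at the two steps. It integrates more readily into supercoiled targets, but detectable end joining calls for linear donor. Your plan could give an empty lane with perfectly good protein.

First, open the donor at a unique backbone site, leaving both ends and the adjoining DNA intact. This is the change that matters, and it must come before you add transposase. A later digest cannot create junctions that never formed.

Second, set up equal amounts of opened and supercoiled donor, treating the latter as a comparison. Do this before revisiting metals or temperature, and do not count on extra heat helping just because the source is a thermophile. Include an opened donor with one end only, and a reaction with inactive enzyme or none.

Third, keep the protein submicromolar. Without DNA, it tends to aggregate above roughly 3 micromolar in physiological salt. Choose the incubation from a time course.

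Fourth, stop the reactions and linearize the supercoiled sample so that template shape does not bias amplification. Use primers pointing outward through the ends. The product should measure the left primer-to-end distance plus the right one plus 6–8 base pairs.

Fifth, clone that product and screen a few dozen colonies, expecting many to be something else. In a real junction, the spacer matches the flank of the attacked end, which can be either one.

If you see no junction, confirm that this aliquot still integrates precleaved ends, with their full subterminal binding sites, into supercoiled target.

The topology evidence is qualitative, and the idea that supercoils hinder the necessary DNA bending is untested. To measure the effect and separate relaxation from free DNA ends, compare linear, relaxed circular and supercoiled donors by quantitative PCR.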